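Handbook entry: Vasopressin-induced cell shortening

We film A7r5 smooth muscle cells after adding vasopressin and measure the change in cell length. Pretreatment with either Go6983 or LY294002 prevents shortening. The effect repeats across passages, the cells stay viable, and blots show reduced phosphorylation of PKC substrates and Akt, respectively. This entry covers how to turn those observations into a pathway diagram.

Leave PKC and PI3K unassigned for now. Both drugs reportedly affect L-type calcium channels, so one off-target could explain both hits. Repeats, viability and blots cannot exclude this, because a drug can inhibit its kinase while stopping shortening elsewhere.

1. List off-targets at your working concentrations, because any overlap offers a competing explanation.
2. Give priority to chemically unrelated inhibitors, which are less likely to share off-targets. Use a PKC pseudosubstrate and wortmannin at up to 1 µM.
3. Verify inhibition throughout filming. Wortmannin decays, so replenish it and check phospho-Akt.
4. Test nifedipine and diltiazem separately, because agreement between two blocker classes supports channel involvement. High doses have their own off-targets, so confirm by channel knockdown and by measuring calcium entry under each kinase inhibitor.
5. Apply PMA without vasopressin to ask whether PKC activation is sufficient. This does not test necessity, and it misses atypical PKCs.

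Draw a kinase as required only when independent perturbations agree. If a second inhibitor suppresses the kinase but spares shortening, record the first hit as probably off-target.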